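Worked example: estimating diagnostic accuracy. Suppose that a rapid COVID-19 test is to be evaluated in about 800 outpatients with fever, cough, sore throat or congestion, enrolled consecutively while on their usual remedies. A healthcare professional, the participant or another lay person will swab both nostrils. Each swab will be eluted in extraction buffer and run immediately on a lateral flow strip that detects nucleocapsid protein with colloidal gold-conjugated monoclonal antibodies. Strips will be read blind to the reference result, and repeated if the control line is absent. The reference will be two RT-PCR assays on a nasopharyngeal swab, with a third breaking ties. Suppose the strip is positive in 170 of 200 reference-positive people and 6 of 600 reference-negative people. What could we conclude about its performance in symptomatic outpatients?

I start with what makes the line, which is gold held on the membrane, normally by nucleocapsid bridging two antibodies. Blood, thick mucus or nasal sprays could conceivably trap gold without antigen, or slow the flow and hide a weak line. If such sticking were common, I would see many lines in people without the virus, yet there are only 6 in 600, with similar symptoms and remedies. At that rate, only about two of the 170 detections would be accidental.

Masking is harder to see, since a control line shows flow without guaranteeing that a faint positive survives. But the buffer dilutes the swab material, gross flow failures are repeated, and low antigen levels are a likelier explanation for most of the 30 misses. More importantly, these patients are using their usual remedies, so any interference is already part of the performance I want to measure.

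I also wonder about the reference, because nasopharyngeal PCR samples a deeper site and can detect RNA after antigen has waned. That defines what counts as a miss, but it is an appropriate standard for infection, and the tie-breaker is independent of the strip result.

I would conclude that sensitivity against PCR is 85% (95% confidence interval roughly 79 to 89%) and specificity is 99% (roughly 98 to 99.5%) in symptomatic outpatients with this mix of swab collectors. At the study's 25% prevalence, about 97% of positive results and 95% of negative results are correct. A positive is strong evidence of infection, while a negative makes it less likely without excluding it.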